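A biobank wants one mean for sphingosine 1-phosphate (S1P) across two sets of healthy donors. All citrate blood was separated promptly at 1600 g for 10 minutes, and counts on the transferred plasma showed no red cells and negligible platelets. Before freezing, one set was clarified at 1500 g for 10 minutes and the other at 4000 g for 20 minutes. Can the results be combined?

Start by writing a reading as the sum of its sources:

Measured S1P = circulating S1P + S1P in residual platelets + S1P released during processing.

Centrifugation can change the last two terms. In whole citrate blood, a moderate spin can remove most platelets, although its success differs between laboratories. Spinning at 2000 g or more for 20 minutes can then raise S1P slightly, possibly because compressed erythrocytes release it. Results across laboratories are mixed, so anyone comparing whole-blood protocols should check with counts and paired samples.

Here, every tube of whole blood received the same spin, so any release at that stage is common to both sets. The protocols diverged only in plasma with no red cells to compress and almost no platelets to remove. Neither term should change appreciably, so the expected ratio between preparations is 1 and ordinary pooling is appropriate.

1. Distribute samples from both sets randomly across assay batches.
2. Add co-eluting deuterated S1P as the internal standard, precipitate with methanol, and measure by LC-MS/MS against calibrators in fatty-acid-free albumin.
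3. Include a common quality control plasma in every batch and apply the usual acceptance limits.
4. Correct both sets identically for citrate dilution, which is nominally 10%.
5. Calculate the combined mean as (n1 × mean1 + n2 × mean2)/(n1 + n2), where n1 and n2 are the donor numbers.
6. Report its 95% confidence interval as mean ± t × s/√N, where s is the standard deviation of all N donors and t has N − 1 degrees of freedom.

Record both clarification settings in the methods, and report the mean without a spin correction.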